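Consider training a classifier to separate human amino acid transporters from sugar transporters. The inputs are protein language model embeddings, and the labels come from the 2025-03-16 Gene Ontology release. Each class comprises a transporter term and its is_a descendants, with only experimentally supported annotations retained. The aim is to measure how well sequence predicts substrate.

Read the descendant definitions before collecting proteins, because experimental evidence does not validate the hierarchy. Each contributing term must imply that the substrate crosses the membrane. Here, glutamate-gated ion channels (GO:0004970) fail that test, yet sit under amino acid transporters (GO:0015171). With 18 human ionotropic glutamate receptor genes, they might form a tenth to a fifth of the class. That is only an estimate, so count yours.

Subtract each misplaced term and everything beneath it, then select proteins directly annotated to the surviving terms. Confirm that the receptors disappear and known carriers remain.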